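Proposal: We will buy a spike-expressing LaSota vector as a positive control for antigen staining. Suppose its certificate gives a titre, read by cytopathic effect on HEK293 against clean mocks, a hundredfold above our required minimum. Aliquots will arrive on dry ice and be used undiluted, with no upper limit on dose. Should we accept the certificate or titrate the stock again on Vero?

Review: The certificate counts infection through visible injury, and such counts fall short whenever real activity leaves too faint a mark. That may well apply here. Spike-expressing LaSota can cause only scattered rounding on HEK293, so infected wells get scored as negative. Vero in serum-free VP-SFM shows clearer aggregates and disruption, and would be my choice for setting an exact dose.

For the undercount to mislead you, however, a higher true titre would have to change your decision. You need only exceed a minimum, and missed wells can only have lowered the certified figure. Correcting them would put the stock further above a line it already clears.

Accept the certificate, record the cell line beside the titre, and use the aliquots undiluted as proposed. No second titration is needed.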